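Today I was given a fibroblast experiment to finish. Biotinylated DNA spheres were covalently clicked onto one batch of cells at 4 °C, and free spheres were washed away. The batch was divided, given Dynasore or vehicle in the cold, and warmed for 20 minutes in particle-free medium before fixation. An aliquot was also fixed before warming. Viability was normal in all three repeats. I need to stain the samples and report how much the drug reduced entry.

Most people would start by dividing the treated internal signal by the vehicle internal signal, and I'm inclined to do the same. That ratio can mislead when cells meet an inhibitor before they meet the particles. Pretreatment can lower attachment, even with synthetic anchors, so both signals fall and lost binding gets counted as blocked entry.

Here, though, the spheres were covalently attached and the excess removed before the batch was divided or any drug added. Both arms began with the same load, and there was nothing left in the medium to bind. Dynasore had no opportunity to change the loading, so the ordinary comparison is right.

1. I'll saturate the external spheres on the fixed cells with one streptavidin colour, permeabilise, and stain with a second. An unpermeabilised sample should have almost no second colour.

2. I'll image everything with the same settings and obtain background-subtracted intensities per cell, keeping the two dyes' values separate.

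3. I'll subtract the internal signal of the unwarmed aliquot from both arms, which leaves what entered during the 20 minutes.

4. Within each repeat, I'll calculate I = treated internal / vehicle internal. Percentage inhibition is then 100 × (1 − I).

5. I'll report the three values with their mean and spread, treating each repeat as the independent unit.

If the drug works, more spheres may remain outside than in the vehicle arm. That would make sense, because these cells are drawing down a fixed starting supply. I have no reason to divide by the surface ratio, and doing so would inflate the apparent inhibition.

My report will give the result as the reduction in entry of prebound spheres under Dynasore. A clear decrease would be consistent with a role for dynamin, with the usual qualification that the drug has other effects. I can start staining this afternoon.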